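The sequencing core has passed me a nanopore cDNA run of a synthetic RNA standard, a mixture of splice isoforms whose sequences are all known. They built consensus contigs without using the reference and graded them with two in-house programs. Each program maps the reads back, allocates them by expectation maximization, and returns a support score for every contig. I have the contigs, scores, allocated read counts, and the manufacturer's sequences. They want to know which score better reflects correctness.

Isoforms share sequence, so many reads will fit several contigs. Expectation maximization can give nearly all of them to a longer contig, leaving a correct, contained one with the worst possible score. That is a fair verdict on redundancy, but alignment to the standard will still call the contig accurate. One correlation per program would mix this disagreement with its ability to grade everything else, and the mixture could decide the winner. I need the comparison both with and without those rows.

1. I will pair contigs with reference transcripts by reciprocal best alignment. Unpaired contigs get their own tally, as they are not necessarily wrong.

2. For each pair, I will calculate F = 2PR/(P + R), with P being correct bases over contig length and R being correct bases over transcript length.

3. I will plot each score against F, looking for a strip of bottom scores that reaches high accuracy.

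4. These are homemade scores, so I must find out what each gives a readless contig. I will set each flagging rule from that and check it against the allocated counts.

5. I will verify that accurate flagged contigs have almost no reads and sit inside other contigs. Some low scorers may simply be misassembled.

6. I will calculate both Spearman correlations over all pairs, giving ties average ranks.

7. I will drop every contig flagged by either program and recalculate both on the identical remaining rows.

8. For each analysis, I will resample contigs with their two scores kept together to get a bootstrap interval for the difference.

My report will put the analyses side by side, with contig counts, correlations, differences, intervals, flagging rules, and the number each program flagged. The reduced set describes read-supported contigs, but it was selected using the scores under test, so I won't present it alone. I will name a winner only if both analyses agree. Otherwise, my finding is that the ranking hinges on the bottom-scored contigs.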